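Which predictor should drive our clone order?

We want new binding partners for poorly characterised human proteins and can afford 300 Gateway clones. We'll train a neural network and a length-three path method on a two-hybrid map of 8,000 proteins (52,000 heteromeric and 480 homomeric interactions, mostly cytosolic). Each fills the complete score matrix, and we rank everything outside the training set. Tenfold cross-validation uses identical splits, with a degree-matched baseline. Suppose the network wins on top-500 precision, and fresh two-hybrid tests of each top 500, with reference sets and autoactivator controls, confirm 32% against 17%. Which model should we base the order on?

Your validation amounts to 160 confirmed pairs against 85. Sampling error on that fifteen-point gap is under three points, so luck is an unlikely explanation. Sticky baits could inflate it, but the autoactivator controls and reference sets address that, and the degree-matched baseline shows whether either model is merely learning popularity. The cytosolic bias limits what you can say about membrane proteins, but both methods share it.

What bothers me is ranking the complete matrix, because that includes the diagonal. Your 480 homomers look negligible beside 52,000 heteromers until you compare the denominators. They occupy 6% of 8,000 possible self-pairs, whereas the heteromers occupy about 0.16% of 32 million pairs. Self-pairs are therefore nearly forty times likelier to be positive, and a network comparing protein embeddings can easily learn to favour identical inputs. The path method scores a self-pair through closed three-step walks, so it has no equally direct shortcut.

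About 7,500 self-pairs remain outside training, enough to fill your top 500 fifteen times. If, purely for illustration, the network picked 200 that confirmed at 55%, and its other 300 picks confirmed at 17%, you would see 32% overall with no advantage in finding partners. Those homodimers would be real and pass every assay control, yet they would give your proteins no new partner. Cross-validation could be flattered too, since each fold holds out about 48 homomers, worth up to ten points of top-500 precision.

I would hold the order for an afternoon, remove self-pairs from both rankings, and recompute cross-validation precision and confirmation rates from the data you already have. Then order from whichever model does better on heteromeric pairs, with the diagonal masked. If the network's list contains only a handful of self-pairs, its win stands. I can't tell from the totals whether this has happened, but I am confident the risk is large enough that 32% against 17% should not yet decide the purchase.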